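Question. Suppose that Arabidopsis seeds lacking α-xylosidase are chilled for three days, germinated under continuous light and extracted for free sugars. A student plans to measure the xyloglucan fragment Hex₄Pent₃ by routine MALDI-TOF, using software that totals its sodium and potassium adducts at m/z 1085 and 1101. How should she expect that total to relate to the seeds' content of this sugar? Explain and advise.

Model answer. The software assumes that only one thing can produce a signal of a given size. If a second route leads to that size, two products are counted as one and the intended product is overestimated. DNA repair assays can suffer this way: two nearby nicks on opposite strands break unrepaired DNA into the same fragments that are scored as repair.

The two routes to 1101 are potassium replacing sodium, adding 15.974 Da, and the sodium adduct carrying an extra oxygen, adding 15.995 Da. Her instrument cannot separate them. Arithmetic alone does not say whether oxidation occurs, but in these germinating mutants it can be substantial. She should expect the total to overstate the unmodified sugar and leave an oxidized product unreported.

She should therefore withhold the potassium label and analyse the extract by high-resolution negative-mode LC-MS/MS. Deprotonation removes the metal difference but preserves the oxygen difference, giving 1061.341 for the unmodified sugar and 1077.336 for the oxidized one. Fragmentation of 1077 to 941, a loss of 136 Da rather than the ordinary 120, locates the oxygen on the reducing-end residue. She should then integrate the forms separately.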